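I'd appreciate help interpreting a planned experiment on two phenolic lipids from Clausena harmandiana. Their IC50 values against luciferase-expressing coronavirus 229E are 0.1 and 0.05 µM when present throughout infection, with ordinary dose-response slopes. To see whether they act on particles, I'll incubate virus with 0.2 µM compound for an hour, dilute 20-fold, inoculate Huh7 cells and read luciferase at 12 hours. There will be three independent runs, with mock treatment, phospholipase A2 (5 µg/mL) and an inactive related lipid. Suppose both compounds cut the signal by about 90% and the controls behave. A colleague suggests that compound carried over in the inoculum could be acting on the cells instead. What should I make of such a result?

If I imagine wrongly concluding that these compounds act on particles, the step I'd go back to is the dilution. Mock treatment, phospholipase A2 and the inactive lipid could all behave perfectly without revealing what residual active compound does to cells, so your colleague has picked a real blind spot.

How much gets through, though? Diluting 0.2 µM twentyfold leaves 0.01 µM, which is a tenth of one IC50 and a fifth of the other. With a Hill slope near one, I'd expect roughly 9% and 17% inhibition, even if the compounds stayed on the cells throughout. Reaching 90% would take about 0.9 and 0.45 µM, some 90 and 45 times what is carried over. Even a shallow slope of 0.5 gives only about 25 to 30% inhibition. Accumulation in cells or direct inhibition of luciferase doesn't close the gap, because either would already have contributed to the IC50 values measured with this reporter.

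I also wonder whether these greasy molecules could ride on the envelope and escape dilution by being delivered along with the virus. They may well stay bound, but the total amount reaching the well is still capped at the 0.01 µM equivalent. For that to block infection, it would have to act locally on the particle carrying it or on that particle's entry, which is still a virion-associated effect. It limits what I can say about mechanism, since lost infectivity needn't mean a ruptured envelope or irreversible damage.

I would therefore take a 90% reduction as good evidence that both compounds act directly on 229E particles to reduce their infectivity, with carryover contributing only a small part. Adding 0.01 µM compound to untreated virus at inoculation would answer your colleague cheaply, and I'd expect it to leave roughly 80 to 90% of the mock signal.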